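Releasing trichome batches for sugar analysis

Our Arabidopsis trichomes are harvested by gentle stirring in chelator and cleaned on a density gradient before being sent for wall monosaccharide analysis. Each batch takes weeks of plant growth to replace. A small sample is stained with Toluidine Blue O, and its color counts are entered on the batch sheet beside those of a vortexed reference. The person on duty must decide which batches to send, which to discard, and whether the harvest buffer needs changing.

The usual check is to stain for a few minutes and reject anything paler than the reference, but this throws away good batches. Stirred trichomes take about an hour to reach the color that vortexed ones show in five minutes, probably because their less damaged walls let dye in slowly.

1. Wash a sample into phosphate-buffered saline and take 20 µL with a cut tip. Washing removes the harvest medium, and the wide opening spares the branched cells.
2. Mix in 20 µL of 0.02% (w/v) aqueous Toluidine Blue O. The final 0.01% is simply a common starting strength and may need adjustment.
3. **Keep the tube in the dark for an hour or longer.** This step does most to prevent false rejections. Gradient cleaning does not remove the need for it.
4. Before judging a new series, read aliquots at 5, 30, 60 and 120 minutes. Apply one time, at which positives have leveled off in every group, to all batches. The hour has only qualitative support, and a premature reading may rank batches by how battered they are.
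5. Rinse briefly if the background is distracting, mount in buffer, and view under bright field. Log pinkish purple cells as positive. List faint and clear cells separately so that incomplete staining is visible on the sheet.
6. Use the vortexed reference only to prove that the dye is good. Its head start says nothing about how much pectin it has kept.
7. Put another aliquot in Ruthenium Red, which stains evenly after either harvest method. If it turns red while the first sample remains pale, keep the batch and adjust the Toluidine Blue O conditions, because pectin is present.
8. Send batches that stain well, noting that color cannot exclude partial extraction. Hold a batch for suspected depletion only if both Ruthenium Red and the extended stain are weak. Obtain chemical confirmation before discarding it or altering the buffer.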